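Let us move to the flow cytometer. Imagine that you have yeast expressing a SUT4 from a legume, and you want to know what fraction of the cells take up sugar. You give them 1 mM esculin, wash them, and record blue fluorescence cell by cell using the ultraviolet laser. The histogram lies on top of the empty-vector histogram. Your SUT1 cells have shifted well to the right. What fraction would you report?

Every event in that histogram combines a cell's background glow with the esculin it imported. Import runs at a fraction S/(Km + S) of its maximum, where S is the concentration you supplied. A low-affinity carrier is mostly empty at 1 mM, so every cell could contain working protein and you might still report zero. Counting more cells makes none of them brighter, and SUT1 offers no reassurance, because it is well occupied at lower concentrations.

So go back and load the cells with 8 mM esculin at pH 5 for an hour at 30 °C. Wash twice, and set your gate using empty-vector cells loaded the same way. Then include 20 mM sucrose during loading. A specific shift should retreat partway, and further than it does with glucose or sorbitol.

I should warn you that this recipe comes from potato SUT4, and experience elsewhere is mixed. Try 1, 2, 4 and 8 mM on your own instrument, watching for precipitate. If nothing shifts, turn to radiolabelled sucrose before declaring the protein inactive.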